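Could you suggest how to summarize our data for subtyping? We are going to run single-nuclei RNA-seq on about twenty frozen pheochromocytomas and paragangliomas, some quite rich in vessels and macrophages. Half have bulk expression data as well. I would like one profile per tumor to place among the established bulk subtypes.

Make two profiles per tumor. Sum counts over every nucleus for one, and over only neoplastic nuclei, identified by markers and inferred copy number, for the other. The full sum generally clusters with its bulk counterpart, but normal nuclei sometimes draw it away, and excluding them restores the match even though bulk is whole tissue. Labs get differing results here, so process both alike and compare subtype calls and correlations with bulk in your paired half. Use whichever matches better across those tumors, or either if they are level.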